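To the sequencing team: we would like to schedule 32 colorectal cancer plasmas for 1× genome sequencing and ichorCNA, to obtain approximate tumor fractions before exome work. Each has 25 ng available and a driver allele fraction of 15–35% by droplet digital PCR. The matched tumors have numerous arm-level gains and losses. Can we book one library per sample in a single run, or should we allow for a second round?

Thanks for the details. You are using one locus to anticipate a genome-wide measurement, which becomes unreliable when an absent marker is read as absent material, or when the signal approaches background. That is why mutation-negative plasma can score unexpectedly high, and why low ichorCNA estimates, which may hover near 5% or collapse to zero, need local calibration.

Those problems concern negative or weak samples, and your lowest allele fraction is 15%. Simple doubling suggests tumor fractions of roughly 30–70%. Copy number at the driver will shift those figures, but this is comfortably ichorCNA's working range, and your tumors supply the chromosomal changes it needs.

Book one library each in a single run. We will use our standard settings and reference panel, and you can schedule the exomes to follow directly.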